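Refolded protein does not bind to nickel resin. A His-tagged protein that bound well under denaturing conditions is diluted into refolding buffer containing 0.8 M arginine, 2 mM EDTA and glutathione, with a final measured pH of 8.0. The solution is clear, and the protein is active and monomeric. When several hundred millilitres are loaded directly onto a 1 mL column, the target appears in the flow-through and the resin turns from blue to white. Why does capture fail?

The EDTA has stripped the nickel from the column, which is why the resin turned white. A 1 mL column holds only about 15 µmol of nickel, while every 100 mL of your buffer delivers 200 µmol of EDTA. Arginine at 0.8 M also weakens His-tag binding, so removing EDTA alone may not restore capture. Glutathione is a lesser concern, and nickel reacting with thiols usually turns brown.

Keep the flow-through cold, since it should still contain your active protein, and recover it as follows:

1. Dialyse or diafilter into 20 mM Tris or phosphate with 300 mM NaCl at pH 8. Aim for EDTA well below 0.1 mM and arginine at 0.1 to 0.2 M or less. Try a small aliquot first, and lower the arginine in stages if it clouds.
2. Wash the column with water, recharge it with one or two column volumes of 0.1 M nickel sulfate, then rinse with water and equilibrate. The blue colour should return.
3. Test 1 mL of exchanged sample on about 50 µL of charged resin, and compare the input, unbound and eluted fractions on a gel.
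4. If it binds, clarify the rest and load at about 1 mL/min with no more than 10 mM imidazole. Wash with 20 mM and elute with 250 to 300 mM.

If the resin stays blue but the protein still fails to bind after thorough exchange, the tag may be hidden in the folded structure. Binding that returns in 6 M guanidine would support this, and a longer linker or moving the tag is the lasting fix.

Next time, omit the EDTA if the refold tolerates it and dilute about fivefold before loading. An EDTA-resistant resin such as Ni Sepharose excel is another option, though the arginine may still need lowering. If you already purified on nickel under denaturing conditions, simply concentrating the refold and running SEC may be all you need.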